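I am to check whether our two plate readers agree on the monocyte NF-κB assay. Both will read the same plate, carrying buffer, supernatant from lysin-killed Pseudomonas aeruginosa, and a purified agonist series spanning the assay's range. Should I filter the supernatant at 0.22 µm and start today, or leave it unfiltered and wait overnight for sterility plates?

Filtering keeps only part of a sample, and a selected part can misrepresent the whole. Picking Campylobacter colonies does something similar, missing abundant types, perhaps because they form discrete colonies less readily. Here the filter could strip out all the supernatant's activity, possibly as lysin-bound aggregates.

But that misleads only if I draw a conclusion about the supernatant. Both instruments will see identical wells, so any loss is the same for each, and the agonist series supplies high readings regardless. Even supernatant wells at baseline can't change whether the readers agree. I'll filter, set up the plate today, and compare the two sets of readings well by well.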